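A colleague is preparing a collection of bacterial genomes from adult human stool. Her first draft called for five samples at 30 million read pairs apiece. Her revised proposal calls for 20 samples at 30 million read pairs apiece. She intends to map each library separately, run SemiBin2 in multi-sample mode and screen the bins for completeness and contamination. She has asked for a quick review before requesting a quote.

The revision is sound. A jump in sample count deserves scrutiny when it is paid for by taking reads away from each library. Under that constraint, CONCOCT, MaxBin and MetaBAT lose accuracy on simulated communities. Experience varies among groups, which is why a fixed budget should be simulated with the intended binner before it is split.

Here, every library keeps its 30 million read pairs, and total sequencing rises fourfold. She gains 15 coverage measurements per contig without weakening the original five. Her choice of software also suits the expansion. On human gut material at steady depth per sample, SemiBin2 needs more than about 10 samples to outdo single-sample binning and performs best at around 20. Staying at five would give up that benefit.

Her separate mapping is right as well, because it preserves the abundance differences that multi-sample binning uses. The usual completeness and contamination screen is appropriate, and nothing calls for changing binners. She should request the quote for all 20 samples.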